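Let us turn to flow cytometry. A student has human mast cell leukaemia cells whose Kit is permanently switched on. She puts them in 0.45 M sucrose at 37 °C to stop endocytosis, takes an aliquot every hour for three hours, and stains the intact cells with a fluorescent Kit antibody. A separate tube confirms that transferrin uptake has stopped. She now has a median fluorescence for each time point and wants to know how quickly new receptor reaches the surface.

Each of those readings arises from a balance between receptor arriving and receptor leaving. She can read the slope as delivery only if departures have stopped. Sucrose closes clathrin pits, but mutant Kit then seems to leave through lipid rafts, picking up more ubiquitin and being broken down within about three hours. Her curve could therefore underestimate delivery, and the transferrin tube would never warn her.

What should she do? She should close both routes from the start, using 50 µM Pitstop 2 with 1 µg/mL filipin throughout. Sucrose can stand in for Pitstop 2, though it brings osmotic stress. Alongside that tube she needs vehicle and each agent singly, with a viability dye to reveal damaged membranes.

She also needs a blot, because surface fluorescence cannot distinguish hidden receptor from destroyed receptor. Take the mature band at about 160 kDa, divide by the loading control, and compare with vehicle. That value must hold up, along with surface staining.

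Labs disagree here, and rescue is supported by just one mouse line, so check your own cells before fitting any slope.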